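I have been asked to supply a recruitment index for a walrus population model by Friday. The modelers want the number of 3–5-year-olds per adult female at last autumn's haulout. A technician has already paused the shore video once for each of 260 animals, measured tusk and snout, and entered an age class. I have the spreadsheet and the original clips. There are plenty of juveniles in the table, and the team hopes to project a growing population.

Some of those juveniles may be adults. Even a convincing profile can hide tilt, which shortens the tusk on screen. Each adult misread this way both raises my numerator and lowers my denominator. Broad classes are fairly stable overall, but 3–5 years is the vulnerable one.

I will compare many frames per animal, remeasure where the tusk lies most nearly perpendicular to the line of sight, and calculate the index both ways. Where clips are unusable, I will keep broad classes and warn the modelers that ages probably run low and recruitment high.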